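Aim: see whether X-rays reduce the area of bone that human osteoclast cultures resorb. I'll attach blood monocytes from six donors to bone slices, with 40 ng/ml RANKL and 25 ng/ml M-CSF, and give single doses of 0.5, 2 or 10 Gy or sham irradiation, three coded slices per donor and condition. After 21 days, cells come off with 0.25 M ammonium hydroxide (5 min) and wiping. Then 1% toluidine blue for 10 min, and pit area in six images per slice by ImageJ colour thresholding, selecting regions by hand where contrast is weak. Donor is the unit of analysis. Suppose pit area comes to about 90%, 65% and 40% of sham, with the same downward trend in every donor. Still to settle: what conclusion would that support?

It would support the conclusion that a single X-ray exposure dose-dependently reduces the bone area these cultures resorb over 21 days, by about 10%, 35% and 60% at 0.5, 2 and 10 Gy.

Each donor has a matched sham, and all six show the trend, so differences in baseline activity cannot explain it. Could selecting faint pits by hand do so? The errors would have to track dose, but the slices are coded and are stripped and stained alike. Hand selection should add scatter, and could hardly create a graded fall of 60%.

Because I irradiate at the monocyte stage, the reduction could come from fewer surviving precursors, less fusion or less activity per osteoclast. Any of these would be a real reduction in resorption by the culture, which is what I set out to measure.

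I'll average images within slices and slices within donors, then report each dose relative to sham with a confidence interval (n = 6). The small fall at 0.5 Gy will be the least certain, and the overall conclusion does not depend on it.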